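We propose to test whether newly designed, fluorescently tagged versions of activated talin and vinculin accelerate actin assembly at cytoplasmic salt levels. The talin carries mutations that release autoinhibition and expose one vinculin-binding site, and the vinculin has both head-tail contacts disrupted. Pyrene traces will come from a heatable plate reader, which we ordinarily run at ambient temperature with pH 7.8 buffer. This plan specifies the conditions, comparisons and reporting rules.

**Main condition.** Salt, temperature and pH will be changed together. Reactions will run at 37 °C in 5 mM Tris (pH 7.0), 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. We will set the pH at 37 °C, since Tris adjusted cold would drift below target on warming.

This choice matters most. The activated pair strongly stimulates polymerization in this condition, even though 75 mM KCl is enough to eliminate its nucleation at 20 °C and pH 7.8. Simply salting our ordinary buffer would invite a false verdict of inactivity.

**Control and comparisons.** A separate plate will verify activity in 25 mM KCl at 20 °C and pH 7.8. Both plates will carry actin alone, actin with talin, actin with vinculin and the complete mixture. Maximum rates will be compared only within a plate, because the main condition speeds up actin by itself.

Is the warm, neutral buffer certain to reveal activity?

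No. It works for activated mutants in 100 mM KCl, but our tagged preparations could be defective, which the control plate will help us judge. Recovery is not established at higher salt or for wild-type proteins activated by force, and we will claim neither.

**Follow-up.** A faster bulk signal could arise from elongation or fragmentation, so we will describe the warm effect as nucleation only if TIRF filament counts support it. Barbed-end capping, which survives 100 mM KCl, will be assayed independently. Any statement about cellular relevance will await a repeat with profilin, in which we expect stimulation to be very much smaller but still present.

**Decision rules.** If neither plate shows stimulation, we will check protein quality and the activating mutations before interpreting anything. If only the control plate does, we will report activity as detected in low salt only. If the warm plate does, we will report stimulation in 100 mM KCl and use that condition for the remaining work.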